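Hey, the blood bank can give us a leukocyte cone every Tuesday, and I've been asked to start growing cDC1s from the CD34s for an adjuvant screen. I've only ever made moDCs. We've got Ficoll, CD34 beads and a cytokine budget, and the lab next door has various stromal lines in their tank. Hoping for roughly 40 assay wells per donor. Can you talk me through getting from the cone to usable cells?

Ask next door for human marrow mesenchymal stromal cells (MSCs) to support growth, and OP9-DL1, since Notch signalling boosts cDC1 yield.

1. On Monday, plate 2,250 MSCs (irradiated, 16 Gy) and 750 OP9-DL1 (30 Gy) per round-bottom 96-well.
2. Flush the cone, dilute about 1:4 in PBS/EDTA and run Ficoll. Remove platelets with two 200 g spins.
3. Enrich CD34s over two columns, expecting 100,000 to 300,000.
4. Seed 1,000 per well without pre-expansion, in IMDM with 10% FCS, 50 µM β-mercaptoethanol and, in ng/mL, FLT3L (100), SCF, TPO and GM-CSF (5 each), IL-7 (1) and M-CSF (0.5).
5. Change half the medium weekly and harvest at days 14 to 21.
6. Strain and sort live CD45+ CD14-negative CD141+ CLEC9A+ cells, since the cultures are mixed.

Forty wells of 5,000 need 200,000 cDC1s, so pilot two donors first, as yields are variable and far below moDCs. MSCs may not help in every lab, so compare OP9-DL1 alone. If short, stimulate unsorted cultures and gate cDC1s by flow. MS-5 is a lower-yielding fallback.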